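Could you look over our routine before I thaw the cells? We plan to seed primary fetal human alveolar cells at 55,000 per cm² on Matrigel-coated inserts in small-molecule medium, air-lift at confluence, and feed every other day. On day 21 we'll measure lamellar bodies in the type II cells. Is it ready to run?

Not quite, because you are using full coverage as the signal that expansion is over. Coverage only shows that the earliest cells have filled the space. Others may still be accumulating, and conditions chosen to mature them may suit that less well.

In your cultures a type I-like sheet closes around day 3, and HTII-280+ type II cells gather on it afterwards, perhaps because it supports them. Your routine would leave fewer of the very cells you mean to examine.

They accumulate better under medium, so keep both chambers filled until day 14. Then remove the apical medium and allow seven days in air for junctions and surfactant production to mature. You can keep your seeding density, your feeding and your day 21 endpoint. If you ever need to finish sooner, use seven days submerged followed by seven days lifted.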